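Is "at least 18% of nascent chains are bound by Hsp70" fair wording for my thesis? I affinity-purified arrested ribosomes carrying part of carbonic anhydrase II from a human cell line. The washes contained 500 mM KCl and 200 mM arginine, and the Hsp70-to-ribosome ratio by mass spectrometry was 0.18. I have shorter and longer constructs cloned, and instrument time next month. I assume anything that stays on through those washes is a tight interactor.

Best answer: That sentence could credit the chain with Hsp70 that is all bound somewhere else. "At least" assumes washing only subtracts. Your conditions can dislodge most 40S subunits while the chain stays on the 60S, and newly freed segments of proteins like eL24 can resemble unfolded substrates. Surviving the wash does not tell you what the chaperone is holding.

Here is how to find out.

1. Reopen your existing data and calculate occupancy = protein iBAQ / mean large-subunit iBAQ. Carbonic anhydrase should be around one. Inspect the small subunit separately. Its loss, accompanied by the free-60S binder eIF6, signals an accessible intersubunit face.

2. Put your other constructs through exactly the same preparation, including both unfolded and folded stages. Chain binding usually changes along such a series. If Hsp70 holds steady, compare it with eIF6 and suspect the ribosome or affinity tag.

3. Spend most of your instrument time on crosslinks, since they reveal location. Replace the wash buffer with HEPES containing magnesium, 100 mM KCl and no arginine. Incubate with 1 mM DSBU at 25 °C for one hour. Include the chain, the full set of ribosomal proteins and all accompanying factors in the search.

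4. Place each linked pair on the structures. Distinguish sites around the tunnel exit from those normally facing the 40S. Attachment through Hsp70's lid and substrate-binding domain suggests that the partner is being held as a client.

5. Use links between the chain and a neighbour such as uL29 as your positive control. Without any, a lack of chain–Hsp70 links tells you little.

Claim binding if occupancy depends on length and you see direct links to the chain. If it is invariant and every contact is ribosomal, write "probable ribosome-associated background" and leave cotranslational engagement open.

Be cautious either way. This explanation is inferred, has not been shown to be general, and may not hold for intact 80S. Undetected links do not rule out binding, and engagement in cells needs gentler purification or in-cell measurement.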